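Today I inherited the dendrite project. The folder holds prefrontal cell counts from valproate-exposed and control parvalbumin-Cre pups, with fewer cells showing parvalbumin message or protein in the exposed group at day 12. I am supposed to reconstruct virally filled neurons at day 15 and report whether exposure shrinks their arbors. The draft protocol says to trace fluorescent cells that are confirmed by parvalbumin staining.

That rule could exclude the most affected arbors. Neurons that just lost parvalbumin can retain Cre, so a Cre-dependent virus may fill them too. Nobody knows how long this lasts, so I will stain day 12 tissue for Cre against parvalbumin protein and, separately, message. If exposure raises the proportion of Cre cells lacking parvalbumin without changing Cre totals, those neurons are reachable. I will then inject a fast herpes simplex vector on day 12, check leak in Cre-negative pups, and choose cells for tracing regardless of parvalbumin, classifying them only afterward.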